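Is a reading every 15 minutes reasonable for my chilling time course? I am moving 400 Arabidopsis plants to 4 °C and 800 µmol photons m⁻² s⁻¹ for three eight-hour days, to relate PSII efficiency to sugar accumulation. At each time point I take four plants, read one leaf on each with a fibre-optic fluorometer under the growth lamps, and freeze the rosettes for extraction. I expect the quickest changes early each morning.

Yes, choose the interval to suit the kinetics. Frequent measurement becomes a concern when the same chilled leaves receive saturating pulses over several days, because inhibition can build up and distort later readings. Each of your plants gets one pulse and is then frozen, and the fibre confines that pulse to the leaf being read. No plant carries a history of flashes into a later time point, so 15 minutes is fine.

Assign plants to harvest times at random across the shelves. Record F′ without shading the leaf or changing its angle, apply the pulse to obtain Fm′, and calculate ΦPSII = (Fm′ − F′)/Fm′. Use leaves of comparable age, and keep the delay before freezing short and constant.

Four plants at 32 time points a day for three days comes to 384, which leaves 16 for a warm baseline and spares. Plot mean ΦPSII and sugar content against time with their uncertainties, treating each plant as one replicate. Allow for time of day when relating the two.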